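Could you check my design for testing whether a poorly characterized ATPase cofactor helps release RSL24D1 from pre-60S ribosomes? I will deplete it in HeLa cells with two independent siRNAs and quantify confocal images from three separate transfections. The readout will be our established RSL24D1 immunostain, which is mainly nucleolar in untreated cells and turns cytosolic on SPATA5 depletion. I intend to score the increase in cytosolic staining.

Imaging RSL24D1 is the right choice. Watching the substrate is known to mislead with RPL24C-YFP in Arabidopsis root meristems, where the cytosol is bright from the outset and dims after the proposed release machinery is knocked out. Your stain begins in the nucleolus and already responds to failed release in human cells, so that concern does not apply.

1. In every transfection, include a non-targeting siRNA and SPATA5 depletion alongside the two candidate siRNAs.
2. Confirm that each target is depleted.
3. Fix and stain the samples together, then acquire unsaturated images with the same settings.
4. Outline nuclei and cell boundaries using separate channels, subtract background, and measure mean cytosolic RSL24D1 intensity.
5. Summarize the cells within each transfection and compare conditions across the three independent replicates.

If the SPATA5 control behaves as usual, a reproducible rise with both siRNAs supports a role for the cofactor in release, without showing that it acts directly. Go ahead with your existing stain and score the cytosolic increase as planned.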